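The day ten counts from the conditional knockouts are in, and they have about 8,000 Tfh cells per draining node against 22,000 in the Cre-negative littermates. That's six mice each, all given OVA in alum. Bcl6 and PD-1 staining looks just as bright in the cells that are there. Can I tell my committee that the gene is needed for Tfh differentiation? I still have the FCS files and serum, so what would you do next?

Not yet. You can say that the knockouts have about 60% fewer Tfh cells at day ten. That could reflect differentiation, expansion or survival, and normal Bcl6 and PD-1 could also mean the remaining cells escaped deletion.

- Start with the FCS files. Compare total CD4 and CD44-high counts, then Tfh as a fraction of activated cells. A lower fraction supports a selective Tfh defect, while proportional losses suggest a broader one. Exclude Foxp3-positive cells and count germinal centre B cells if your panel allows.
- Titrate the serum for anti-OVA IgG1, remembering that early titres can look normal despite poor germinal centres.
- Next time, check deletion in sorted Tfh cells.

To test differentiation directly, co-transfer labelled knockout and control OT-II cells, comparing division, Bcl6 and CXCR5 at day three and persistence at day ten.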